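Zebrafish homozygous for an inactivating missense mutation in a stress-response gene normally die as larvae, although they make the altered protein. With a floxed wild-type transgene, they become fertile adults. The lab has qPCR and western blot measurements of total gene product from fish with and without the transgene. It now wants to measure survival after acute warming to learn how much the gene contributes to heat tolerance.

Use Cre-negative heterozygous siblings carrying the transgene as controls, and regard rescued homozygotes as possibly deficient. To see why, set total protein without the transgene to 1. Adding the transgene raises it to R. If mutant protein stays constant, only R − 1 is functional in homozygotes, a share of (R − 1)/R. Any R below 2 therefore falls short of a heterozygote's nominal half. Take R from the blot, since mRNA can rise far more than protein. No safe share is established, and one sufficient for development may prove fatally small during warming.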